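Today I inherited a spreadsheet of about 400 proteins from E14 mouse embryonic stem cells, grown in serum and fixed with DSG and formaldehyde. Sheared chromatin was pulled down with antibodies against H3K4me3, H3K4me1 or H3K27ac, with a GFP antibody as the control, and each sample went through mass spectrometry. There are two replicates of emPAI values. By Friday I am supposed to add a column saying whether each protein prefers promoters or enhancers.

I could just write "promoter" wherever H3K4me3 wins and "enhancer" wherever H3K4me1 wins. But what does a win measure? It reflects the marks on every fragment the protein sits on, however its peaks would be annotated. That works for something concentrated at active promoters. Polycomb proteins, though, spread around repressed promoters, across chromatin with little of either mark. I should expect near ties, with Suz12, Ezh2, Jarid2 and Mtf2 slipping into the enhancer column even though they bind bivalent promoters.

I'll average the replicates, drop anything less than fivefold above the GFP control, and enter the higher-score call as provisional, with H3K4me3/H3K4me1 next to it.

Then comes the essential column. I'll match the names against a list of PRC1 and PRC2 subunits and mark every match unreliable. Any enhancer call among them gets the note "possible binding around repressed promoters." If Ring1b lands on the promoter side, it keeps its flag, because I trust the smallness of the margin more than its direction. Nor will a whole complex agreeing reassure me, since its members share the same chromatin. Other close scores become "ambiguous," as I can't infer that they bind both elements.

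For proteins reaching an emPAI of about 0.1, I'll divide the H3K27ac score by the larger methylation score to rank activity roughly. A low result beside a near tie would suggest repressed promoters, though it wouldn't settle the matter.

How close counts as close? No general cutoff exists, and the pattern rests on limited evidence. I'll fetch available ChIP-seq, correlate each protein's binned signal with both marks, and view the full bound regions with several kilobases on either side. The margins of my wrong calls will set the cutoff. Friday's table will give promoter and enhancer accuracy separately, each with and without Polycomb.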